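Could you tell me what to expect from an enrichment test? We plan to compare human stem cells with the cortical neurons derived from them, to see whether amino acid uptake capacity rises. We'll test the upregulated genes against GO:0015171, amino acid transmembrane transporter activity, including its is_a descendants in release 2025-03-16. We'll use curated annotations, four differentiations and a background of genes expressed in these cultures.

An unsuitable background is the usual worry, but you have dealt with that by using expressed genes.

I would look at how genes enter your set. Most will be assigned to a narrow category and inherit the broad one. Wherever labels are inherited, there are two claims: that the item belongs in its category, and that the category belongs under its parent. Evidence for the first says nothing about the second, so one bad link can admit a whole family with impeccable records.

Here the family is the ionotropic glutamate receptors, many of which are switched on as neurons mature. Expect them to push the enrichment upwards. You could end up reporting greater uptake capacity when the cells have really gained synaptic receptors.

Gene Ontology is_a links can themselves be wrong, and your release places glutamate-gated ion channels, GO:0004970, under amino acid transporters. Glutamate opens these channels, but inorganic ions pass through them. Before testing, list the descendant terms that contribute genes, and read whether each definition requires an amino acid to cross the membrane. Subtract GO:0004970 and its descendants, along with any other branch that fails. Match direct annotations against the remaining terms, keeping any gene with independent, valid support. Confirm that the receptors have gone and the known carriers remain, and then run the enrichment on that set.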